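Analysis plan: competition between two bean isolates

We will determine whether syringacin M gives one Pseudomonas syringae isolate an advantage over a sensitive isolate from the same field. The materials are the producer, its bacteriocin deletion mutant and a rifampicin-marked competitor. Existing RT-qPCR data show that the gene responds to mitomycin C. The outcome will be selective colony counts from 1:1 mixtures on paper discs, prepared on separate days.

The primary test will use dried and regrown mixtures, because induced cells probably retain the bacteriocin and can give a false negative. After 16 hours of joint growth, discs will spend 4 hours at about 33% relative humidity to release it. They will then move, unrinsed, to fresh calcium-supplemented King's B overlays until 48 hours after spotting.

We will calculate log10(competitor CFU with mutant / competitor CFU with producer) separately for dried and undried discs, which accounts for deaths from drying itself. We predict positive values only after drying and regrowth.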